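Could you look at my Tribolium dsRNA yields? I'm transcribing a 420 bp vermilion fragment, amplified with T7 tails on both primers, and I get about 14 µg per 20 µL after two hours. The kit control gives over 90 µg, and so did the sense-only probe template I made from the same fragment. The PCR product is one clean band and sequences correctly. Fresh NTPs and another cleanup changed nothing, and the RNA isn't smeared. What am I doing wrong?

Probably nothing at the bench. Since the sense-only template works, my best bet is the double-tailed template, and the quickest fix is to transcribe the strands separately and anneal them. These are the causes I'd consider, in order.

1. The opposing promoters are interfering. Inward-facing promoters can cut yield severalfold in vitro, probably because the polymerases run into each other.

2. One or both promoters are weak. Sequencing usually misses the primer ends, so compare both tails with the one that worked. Each needs the full promoter in the right orientation, ideally with two or three Gs at the transcription start and five or six spare bases upstream. Reorder any doubtful primer.

3. You're losing or undercounting the duplex. Columns can recover it poorly, and RNA dyes can badly underread it. Try ethanol precipitation, wash well, and use about 45 µg/mL per A260 unit.

To tell these apart, make two single-promoter templates, pairing each current tailed primer with an untailed partner. Transcribe them alongside the double-tailed template, using 0.5 to 1 µg each, and run equal dilutions on a gel before cleanup. One weak strand identifies a bad primer. Two good strands with a weak double reaction point to interference. If all three are strong, look at recovery and measurement, including any RNase step, which removes unpaired RNA.

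If both strands are good, mix equal amounts, heat to 75°C for five minutes and cool slowly to room temperature. Treat with DNase, purify and check for one band near 420 bp on a native gel. You could reasonably expect over 100 µg from the pair.

If you'd rather keep one tube, try six hours or overnight at 37°C, which often helps short templates. For regular large preps, clone two copies of the fragment as direct repeats, with two outward-facing T7 promoters about 225 bp apart between them, so each copy makes one strand. Cut at both outer ends for run-off, or add tandem terminators, linearise in the backbone and trim the RNA with RNase T1 for a cleaner product. Meanwhile, 14 µg of clean duplex at 1 µg/µL is enough to inject a few dozen larvae.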